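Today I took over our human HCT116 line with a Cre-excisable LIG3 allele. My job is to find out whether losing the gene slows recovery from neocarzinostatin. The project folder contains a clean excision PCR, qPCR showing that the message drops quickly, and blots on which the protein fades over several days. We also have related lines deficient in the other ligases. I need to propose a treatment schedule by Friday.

A western band can outlast the activity it is supposed to represent. After LIG3 deletion in DT40, extract ligation is almost gone by days 2 to 3, but the band is still there when apoptosis starts around day 4. If our cells behave similarly, waiting for a blank lane would cost me the experiment. I should schedule by activity.

Plain whole-cell extract may suffice, since its plasmid joining in DT40 comes mainly from LIG3, even though LIG1 and LIG4 do repair work in cells. However, the mismatch rests on one system and one antibody, and other labs have mixed results. I must establish our own timing and test specificity with our ligase-deficient lines, watching particularly for LIG4.

1. I will harvest induced and control cells daily through day 5, plus day 3.5, scoring apoptosis and continuing longer if necessary.
2. I will freeze and thaw them three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. I will mix 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in 20 µl of 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Reactions get one hour at 25°C.
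4. After deproteinizing and running agarose gels, I will divide circles, dimers, and multimers by those products plus linear substrate, then compare with diluted control extract.
5. I will check that depleted extract stays inactive at both 0.5 and 5 µg, and that about 5 ng of purified LIG3 revives it. Nick ligation of labeled oligo(dT) on poly(dA) will provide confirmation.
6. I will add the drug once activity reaches its floor and before apoptosis climbs, even if the band remains.

Cellular repair could still be normal, and examining alternative joining means disabling the canonical pathway. To exclude trace enzyme and early apoptosis, I will also need nulls rescued by another mitochondrially targeted ligase.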